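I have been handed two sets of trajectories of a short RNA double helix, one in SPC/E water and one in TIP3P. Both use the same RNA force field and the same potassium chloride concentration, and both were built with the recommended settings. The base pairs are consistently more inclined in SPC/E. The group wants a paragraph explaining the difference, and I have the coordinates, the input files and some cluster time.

The usual approach is to correlate minor-groove water bridges with inclination and credit hydration. Its flaw is that each water model comes with its own ion parameters, so two things changed together, and a correlation cannot separate them. The K⁺ commonly paired with SPC/E binds more in the major groove and at phosphates, plausibly compacting the helix by screening backbone repulsion. My equal concentrations therefore do not guarantee equal binding.

First I will confirm in the topologies that the ion parameters differ. Then I need to do the following.

1. I will run both waters with both ion sets. This swap matters most, although the mismatched pairs are only diagnostic controls.
2. I will keep box size and ion numbers the same throughout, because both affect ion contacts.
3. I will average inclination without the two terminal pairs at each end, and skip end-to-end distance, which fraying distorts. About a microsecond per run is a starting point, with replicates to measure my noise.
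4. I will write I(water, ions), with S for SPC/E and T for TIP3P. The ion effect is [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2, and the water effect is I(S,S) − I(T,T) minus that. If the ion swap acts differently in the two waters beyond noise, I will report an interaction.
5. I will count cations by distance to the nearest RNA atom, cutting at the minima of my distribution, near 3.5 and 6.3 Å. If ions are responsible, both binding and inclination should follow the ion set.

I expect ions to account for half or more of the gap, with water contributing too. The evidence for that expectation is thin, so until my swaps finish, the paragraph will call ion parameters the likely main cause. It will not claim that either setup is more realistic.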